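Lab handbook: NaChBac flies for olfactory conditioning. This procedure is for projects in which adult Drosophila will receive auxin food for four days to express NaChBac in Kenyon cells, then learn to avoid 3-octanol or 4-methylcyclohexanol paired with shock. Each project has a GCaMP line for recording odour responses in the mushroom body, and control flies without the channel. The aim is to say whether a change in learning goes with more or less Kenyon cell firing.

A GCaMP trace arises when calcium enters a cell, and that entry does not require a spike. After four days of adult-only NaChBac, Kenyon cells have largely lost their spiking and the flies learn poorly, yet axons and dendrites give normal-looking odour responses. The likely reason is that slow plateau depolarisations open calcium channels while local compensation increases the influx. Steps 1 and 2 matter most.

1. **Match the induction to the behaviour.** Give expressing flies and controls the same four days of auxin. A shorter pilot is no substitute, since calcium and spiking fall together at two days but disagree at four.

2. **Make somatic whole-cell recordings in vivo.** This measures spiking directly. Neither lobe imaging nor NaChBac's reputation for raising excitability gives the right answer here.

3. **Apply a fixed current series.** Hold near −60 mV and give one-second steps from −40 to +100 pA in 10 pA increments, so both groups face the same test.

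4. **Count only fast, narrow spikes.** Check them by eye because they are small. Exclude the slow plateaus, which would make a poorly spiking cell seem active.

5. **Compare counts at each current.** A curve below that of controls shows suppressed spiking, which is what to expect.

6. **If you cannot patch, image cell bodies.** Calculate ΔF/F as (F − F₀)/F₀, where F₀ is the pre-odour baseline. Average across several odours and all somata, keeping unresponsive ones so that lost responses count. This measure falls at four days and can reveal the deficit. Because synaptic input and non-spiking calcium also contribute, normal or high values do not demonstrate normal or high firing.

7. **Word the result to fit.** Plateaus remain and the flies still learn somewhat, so avoid "silenced". When counts and learning are both down, report impaired learning with suppressed spiking.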